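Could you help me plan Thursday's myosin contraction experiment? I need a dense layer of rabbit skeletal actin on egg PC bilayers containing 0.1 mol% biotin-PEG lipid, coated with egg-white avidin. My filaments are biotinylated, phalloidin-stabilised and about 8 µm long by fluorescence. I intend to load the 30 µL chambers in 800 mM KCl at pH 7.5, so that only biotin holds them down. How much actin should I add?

Change to 50 mM KCl first. Avidin's positive charge brings negative actin within reach of its pockets, and 800 mM risks a sparse layer by screening that attraction. Add roughly 50 nM actin every ten minutes until coverage plateaus, then rinse with 300 µL of the same buffer.

Test biotin dependence in a second chamber with biotin-blocked avidin. If many filaments stay there, or high salt is essential, use neutravidin. Evidence at 800 mM itself is thin, so you could check it in a spare chamber. Finally, confirm retention in your myosin buffer.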